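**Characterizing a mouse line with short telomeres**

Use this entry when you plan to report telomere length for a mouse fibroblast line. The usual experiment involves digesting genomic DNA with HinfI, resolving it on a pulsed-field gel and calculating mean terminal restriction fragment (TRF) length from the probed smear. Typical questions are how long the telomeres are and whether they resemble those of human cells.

1. **Decide what you will claim.** Gels suffice for substantial shortening within a line, but a claim of human-length telomeres requires step 5. In C57BL/6-derived fibroblasts, mean TRF length exceeds the sequenced repeat median by approximately 10 kb, most likely because HinfI sites are scarce in some subtelomeres. Mouse cells can consequently look human on a gel despite much shorter repeats. Knowledge of that match is confined to one pair of lines, and other strains or enzymes may give different gaps.

2. **Estimate your gel's offset.** Load equal amounts of digested mouse DNA, covering long through short telomeres, on one gel. Fit mean TRF length = intercept + slope × denatured telomeric signal. Signal tracks the amount of repeat, so the intercept estimates the length left with no repeats. Expect about 10–15 kb in this background.

3. **Test the estimate.** Repeat the gel to see whether the intercept holds. Also run the shortest sample on a constant-field gel, because pulsed-field gels can miss short fragments.

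4. **Correct only where reasonable.** An intercept near zero needs little action. If it is substantial, stable and well below the sample mean, try subtracting it. If it varies widely or approaches that mean, or many short fragments were missed, move to sequencing.

5. **Sequence to obtain repeat lengths.** NanoTelSeq long reads measure the tracts directly, including very short ones. Supply 10–20 µg of high-molecular-weight DNA, or 1–10 µg per multiplexed sample, and include any human comparator. List reads in decreasing length and keep those above the running median telomere length plus 100 nucleotides, which reduces truncation bias.

Can either remedy be counted on for the true length? Neither is proven to give it. Subtraction has not been validated and can reduce short telomeres to almost nothing, while sequencing accuracy on known-length standards remains an open question. Report subtracted values as rough estimates, and always sequence before describing a line as human-length.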